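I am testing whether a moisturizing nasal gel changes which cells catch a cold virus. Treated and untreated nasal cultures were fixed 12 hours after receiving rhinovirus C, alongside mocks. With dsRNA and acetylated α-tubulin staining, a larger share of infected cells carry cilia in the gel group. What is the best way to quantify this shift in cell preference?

Your gel might just be preserving tufts. Rhinovirus C can erase apical tubulin staining within 12 hours from ciliated cells that still express FOXJ1, making them look like another cell type. Stain for FOXJ1 and compare the FOXJ1-positive fraction of infected cells between groups, by donor. Treat tuft retention as a second outcome. Reports on this are mixed, so confirm that FOXJ1 holds steady with gel and virus, and that tuftless FOXJ1-positive cells are commoner among untreated infected cells than among their neighbors or in mocks.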